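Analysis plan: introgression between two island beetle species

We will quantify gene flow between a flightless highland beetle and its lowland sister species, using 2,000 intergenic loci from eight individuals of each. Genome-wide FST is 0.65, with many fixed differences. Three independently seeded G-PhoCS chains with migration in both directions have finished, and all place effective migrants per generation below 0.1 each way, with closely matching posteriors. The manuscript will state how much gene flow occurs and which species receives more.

The central step is to express each migration rate as effective migrants per generation and report it with its direction. For every retained posterior sample, we will compute Nm into the highland species as the lowland-to-highland scaled rate M, multiplied by highland θ and divided by 4. The reverse calculation will use the opposite rate and lowland θ.

Reading the posterior directly becomes unsafe when either value exceeds approximately 1. Populations may then be close to panmixia, and repeated chains can differ over both the amount of migration and which way it runs. Our beetles are far from that condition. They are deeply differentiated, both estimates lie at least tenfold below the threshold, and the chains match.

We will therefore proceed in the standard way. After discarding burn-in and inspecting traces and effective sample sizes, we will tabulate each chain's medians and 95% credible intervals. We will assess asymmetry from the posterior difference between the two Nm values, naming a main recipient if its interval excludes zero. No caveat about instability at high gene flow is needed.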